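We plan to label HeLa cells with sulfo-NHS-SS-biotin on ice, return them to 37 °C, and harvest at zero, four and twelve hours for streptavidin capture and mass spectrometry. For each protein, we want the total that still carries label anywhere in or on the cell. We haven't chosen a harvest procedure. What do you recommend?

This resembles an uptake assay, where one compartment is measured by wiping the tag off another. There, incomplete wiping puts signal in the wrong compartment: surface biotin that survives MesNa is read as internalized. The amount is inconsistent between labs, so check a never-warmed, stripped control if you ever ask about location.

That error requires a pool that is supposed to have been removed, and you have none. Labeled protein still at the surface belongs in your total. Stripping it or masking it with free streptavidin would discard part of the answer.

Simply chill and wash the cells, lyse for 20 minutes in reductant-free RIPA, and clear at 18,000 × g for ten minutes. Dilute 1:4 in PBS with protease inhibitors, capture, wash and elute with 150 mM MesNa. Express each protein relative to time zero.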